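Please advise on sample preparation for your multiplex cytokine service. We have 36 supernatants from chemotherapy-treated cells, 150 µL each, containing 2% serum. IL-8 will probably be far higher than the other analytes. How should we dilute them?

Please send the supernatants undiluted, and plan on running each at two dilutions: neat or 1:2 for the low-abundance analytes, and about 1:50 for IL-8. One compromise dilution risks losing the weaker cytokines.

It is best to pilot three or four samples, including your expected highest and lowest, neat and at 1:10, 1:100 and 1:1,000. Choose the dilution that puts IL-8 mid-curve and agrees with a neighboring dilution after correction. Watch IL-6 too, as it can also be high. Use the same medium with 2% serum for dilutions and standards so that the matrix matches.

Assays typically take 25 to 50 µL per well, so 150 µL should cover neat duplicates plus 10 µL for the dilutions. Duplicates of 36 samples fill most of a plate, so the second dilution needs another. If only IL-8 is off scale, a separate ELISA is usually cheaper.

For fresh samples, spin at 1,000 × g for ten minutes at 4°C, then freeze 120 µL and the remainder separately in polypropylene tubes at −80°C. If they are already frozen, leave them as they are. Ship on dry ice with a sample list and a few milliliters of unused complete medium for blanks and diluent. Keep your viable cell counts for normalization, since chemotherapy changes cell number.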